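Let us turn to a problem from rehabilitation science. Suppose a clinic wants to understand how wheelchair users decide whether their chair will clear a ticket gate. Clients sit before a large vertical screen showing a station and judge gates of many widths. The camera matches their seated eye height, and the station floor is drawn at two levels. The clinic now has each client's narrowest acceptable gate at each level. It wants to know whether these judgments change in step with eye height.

You will be tempted to subtract the floor rise from the camera height and divide by what remains. In doing so, you assume that clients see their eye level at the vanishing point. Yet in a displayed scene, experienced eye height can be off by something like a quarter, in either direction. What matters most here is that lifting the floor can lift perceived eye level too. You would then subtract too much, inflate the ratio, and perhaps wrongly reject scaling.

So measure the height for every client in every scene. Once the gate judgments are over, keep the chair, posture and viewing geometry unchanged. Show the stations again in random order with the gate at a single width, say 90 cm. Ask the client to steer a thin horizontal line to their eye level in the station. Average six to ten settings per scene, starting half from the top and half from the bottom. Include an empty screen, which exposes biases that have nothing to do with the station.

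Now find h, the on-screen distance from the foot of the gate in that scene up to the average line. Multiply by the simulated gate distance D and divide by the screen distance d. That gives subjective eye height, H = hD/d. Note the line's position relative to the vanishing point as well, because it can go up while its height above the floor goes down.

Next, divide each critical width by its own H, and also by geometric eye height. Compare each ratio across floors within clients, with confidence intervals. Then divide the percentage change in width by the percentage change in each height. Full scaling gives one.

Always report both ratios. Subjective scaling rests on little evidence, and wheelchair users may draw on other cues, such as floor tiles. These checks let you find out for your own clients.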